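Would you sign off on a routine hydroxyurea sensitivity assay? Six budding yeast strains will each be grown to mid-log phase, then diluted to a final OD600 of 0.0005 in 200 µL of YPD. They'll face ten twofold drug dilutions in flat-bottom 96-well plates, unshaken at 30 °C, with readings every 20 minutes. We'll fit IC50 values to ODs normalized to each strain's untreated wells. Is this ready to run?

The usual objection is that strains wake from stationary phase at different speeds, but your mid-log precultures deal with that.

I'm more concerned about pairing a very sparse, motionless sample with a detector that sees only a fraction of it. Things that multiply in place from distant origins stay in clusters. The fraction observed then needn't be typical, and repeating the preparation exactly won't reproduce the signal, because the clusters land somewhere new.

Your wells will hold roughly a thousand founders each. That sounds ample, with a sampling error near 3%, but they will settle and grow as distinct microcolonies, and the OD will depend on which ones lie in the light path. Both your treated readings and the controls that you divide them by will scatter. The gaps should also pull readings downward, by an amount that isn't well established. You could end up reporting a difference between equally sensitive strains, or overlooking a real one.

I'd change the inoculum before running it. Reproducible readings in a still plate require a lawn with no gaps, and a final OD600 near 0.01 is the place to start. Make the cells up at 0.02 by a standard spectrophotometer, add 100 µL to 100 µL of double-strength hydroxyurea, and mix with three to six gentle strokes. Leave shaking disabled, because it can produce clumps.

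Readers differ, so spend one plate on several densities, with four or more wells each, and pick the lowest that gives even lawns and curves that overlay. On the real plates, view the bottoms after about a day, drug-treated wells included. If those that grew contain individual colonies, repeat with more cells.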